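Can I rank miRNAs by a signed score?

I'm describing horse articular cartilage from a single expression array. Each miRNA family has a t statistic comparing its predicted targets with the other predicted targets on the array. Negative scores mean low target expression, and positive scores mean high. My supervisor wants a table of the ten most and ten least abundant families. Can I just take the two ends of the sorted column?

Best answer: You can get candidates for the first list, but these data cannot supply the second. A strongly negative score suggests a plentiful miRNA. A strongly positive score predicts about the same abundance as a score near zero.

The likely explanation is that many miRNAs scoring near zero are already too rare to repress anything measurably, so being rarer adds little. Highly expressed target sets also tend to carry longer, GC-poorer 3′UTRs. Gene properties may therefore produce positive scores, although that cause is unproven.

For the list you can make, keep seed families with more than 50 expressed conserved targets, and use all expressed predicted targets as background. Run one-sided Wilcoxon and Welch tests for lower log expression. Also divide each family's count of targets below the background median by its count above. Accept families backed by two of the three methods, taking p < 0.1 for the tests and a similar number of top ratios.

This screen is permissive, so confirm your favourites by RT-PCR. Leave the remaining families unranked.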